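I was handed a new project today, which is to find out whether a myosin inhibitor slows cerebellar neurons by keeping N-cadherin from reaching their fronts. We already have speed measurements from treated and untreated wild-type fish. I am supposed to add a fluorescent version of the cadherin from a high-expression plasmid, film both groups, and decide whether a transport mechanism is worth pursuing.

My signal will come from molecules piled on top of the neurons' own cadherin. Full-length copies could stop even my controls, confounding the drug comparison. Removing only adhesion would leave a likely dominant negative, with tails presumably soaking up catenins. So I will cut out EC2–EC4 and also replace the tail with mCherry, leaving its first few charged residues. That protein should ride alongside native cadherin. The precedent is slim, so before dosing I will verify that bright cells migrate normally and that the reporter colocalizes and co-precipitates with full-length cadherin.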